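A frog biologist would naturally assume that larvae given no food are fasting. Yet in apparently clean water they can fill their guts, possibly with microbes or debris, so growth credited to yolk may partly come from meals. What you stop providing, the surroundings may go on supplying.

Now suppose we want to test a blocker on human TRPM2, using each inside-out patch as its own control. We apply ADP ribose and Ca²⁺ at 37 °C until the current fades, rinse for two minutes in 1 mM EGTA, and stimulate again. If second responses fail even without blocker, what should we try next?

We too are counting on an absence, and a leftover trace can keep an effect going. Our rinse is the clean water, and its roughly 1 nM free Ca²⁺ is the unnoticed food. Inactivated human channels probably bind Ca²⁺ tightly enough to stay trapped at that level, so we would write off recoverable patches as dead.

Try a rinse of 10 mM CDTA, which brings calculated free Ca²⁺ down to low picomolar. Omit Mg²⁺, which competes for the chelator, and ADP ribose, which stabilises inactivation. Expect only partial recovery, and since recovered channels inactivate unusually fast, use a few 1–2 s test pulses and compare the blocker against drug-free repeats.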